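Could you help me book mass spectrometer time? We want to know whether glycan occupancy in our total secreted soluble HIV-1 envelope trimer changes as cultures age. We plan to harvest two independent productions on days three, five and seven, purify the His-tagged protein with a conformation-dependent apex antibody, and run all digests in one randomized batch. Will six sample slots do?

Instrument drift is the usual fear in a time course, but your randomized batch keeps it from tracking culture age.

I am more concerned that you will describe a whole population from the part that stays attached to something. When attachment is linked to the trait being measured, the leftovers carry away part of the answer. Rinsing seedling roots, for instance, strips off thick bacterial biofilms, so strong colonizers get mediocre counts.

Your rinse water is the antibody flow-through. If older cultures make more trimer with vacant sites, and it escapes capture, a real decline could look flat.

Antibodies of this kind can raise measured occupancy by roughly 20 percentage points or more, including at sites remote from where they bind, though the evidence is narrow. So book twelve slots. Divide every harvest, purifying half as planned and half on nickel resin, followed by size exclusion to remove monomers and dimers. Compare the routes site by site, and draw your time course from the nickel-purified trimer.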